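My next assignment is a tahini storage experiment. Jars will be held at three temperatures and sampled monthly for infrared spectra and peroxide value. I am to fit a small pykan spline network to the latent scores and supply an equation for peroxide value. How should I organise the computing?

I can't let a seed stand in for an equation. In tahini infrared calibrations, pykan 0.2.8 reproduces network scores while same-seed conversions can swing from excellent to useless.

For these jars I'll run ten seeds, three of them about six times, including whichever I publish. I'll archive each equation instantly and report failures and both spreads separately. Validation will cover accuracy and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², comparing equation outputs e with network outputs n. Those two scores will decide which archived equation goes on to testing.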